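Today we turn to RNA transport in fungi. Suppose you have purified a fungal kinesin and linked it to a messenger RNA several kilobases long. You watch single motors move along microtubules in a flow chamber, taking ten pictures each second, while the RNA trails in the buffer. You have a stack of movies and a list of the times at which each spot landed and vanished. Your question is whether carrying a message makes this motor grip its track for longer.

You might work out the drag, find a tiny fraction of a piconewton, and decide that any change in duration must come from regulation of the motor. But think about what makes a spot vanish. The motor has to let go, and then it has to get away.

The time to diffuse a distance x is about x²/(2D). A bulky cargo lowers the diffusion coefficient D, so a detached motor lingers within reach of the track. Even then, tens of nanometers take less than a millisecond. If the motor rebinds, your camera shows one continuous run.

How much could that matter? For kinesin-1 trailing 3 kb of DNA, think of runs about 35-50% longer. The evidence is limited, and rebinding is only the likely explanation. Folded RNA is more compact and your motor is different, so you must measure your own factor.

First, choose illumination, movie lengths and microtubules that would capture the long runs even if the mean doubled. Second, and most important, give the RNA its own color. Many motors may carry nothing. Pooled with the others they hide the effect, but scored separately they are your internal control. Third, fit both groups with the same minimum duration and bootstrap the ratio of the means.

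Fourth, interpret it with τ_cargo = τ_bare/(1 − p), where p is the chance that cargo turns an escape into a rebinding. We are assuming brief gaps and no change in intrinsic detachment. Rescue one escape in three and runs lengthen by half, with no stronger grip at all. The histogram even stays exponential.

Fifth, check that speed is unchanged and that RNA alone does not stick. Then shorten the RNA or raise the salt, which should shrink the ratio if rebinding is responsible.

Finally, never carry this factor over to a taut, anchored tether. There, recoil reveals detachments as backward slips, provided you can resolve them.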